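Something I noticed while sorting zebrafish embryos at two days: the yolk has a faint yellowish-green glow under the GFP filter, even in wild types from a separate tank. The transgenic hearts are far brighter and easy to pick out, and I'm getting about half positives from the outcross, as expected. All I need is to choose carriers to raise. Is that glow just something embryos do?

Yes, that's normal yolk autofluorescence, which is why your wild types have it too. Bright hearts in about half the embryos are just what you'd expect from a heterozygous outcross, so carry on.

1. Pick embryos with a clearly green, beating heart, and ignore the yolk. If one is ambiguous, roll it over and compare it with a wild type, or just leave it out.
2. Raise somewhat more than you need, choosing normal-looking embryos, to allow for losses and an uneven sex ratio.

If the glow is distracting, turn down the illumination or use a bandpass GFP filter, which cuts out much of the yellow.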